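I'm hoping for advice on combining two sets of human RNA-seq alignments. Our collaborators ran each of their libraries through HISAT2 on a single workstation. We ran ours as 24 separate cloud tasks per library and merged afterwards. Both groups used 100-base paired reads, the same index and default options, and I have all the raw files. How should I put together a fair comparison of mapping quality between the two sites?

Put both sets through the same process layout first, ideally one or a few multithreaded processes per library. As things stand, your site has an artificial advantage in unique mapping.

HISAT2 picks up junctions as it runs, and their main effect seems to be offering reads further placements. Each of your 24 tasks knows fewer junctions, so some reads that would multimap on the workstation get just one hit. That could give you a percent or two more unique reads and about a tenth fewer secondary alignments, with almost identical alignment rates.

Those sizes are thinly supported, so measure your own. Confirm that each task ran one aligner process, then rerun a typical library whole. Work out 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments. Join unique reads on name and mate to count changes of chromosome or position, and compare mismatch rates. Look into any shift that runs backwards or is much bigger than I described. Any surplus that disappears on realignment says nothing about library quality.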